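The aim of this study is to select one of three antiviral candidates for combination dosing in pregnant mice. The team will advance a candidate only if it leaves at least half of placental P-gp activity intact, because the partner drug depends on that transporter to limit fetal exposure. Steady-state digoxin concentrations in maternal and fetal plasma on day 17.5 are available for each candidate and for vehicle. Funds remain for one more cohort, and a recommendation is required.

The existing data will not be used to clear any candidate. Losing half of P-gp activity should raise the digoxin ratio by less than 20%, which litter variation could conceal. The likely cause is that this narrow, poorly permeable drug passes through gap junctions between the mouse's two syncytial layers, skipping the membrane that carries P-gp. A strong inhibitor could therefore be advanced as harmless.

**Probe.** The remaining cohort will receive paclitaxel, whose width and lipophilicity favour the membrane route. Groups will include each candidate, vehicle and P-gp knockouts.

**Sampling.** Infusion will begin at about 3 µg/h subcutaneously for 48 hours, with the plateau verified. All collections will fall on day 17.5, since fetal albumin changes rapidly. The target quantification limit is 0.2 ng/mL. Bolus and whole-fetus data will be excluded because they reflect transfer rate and fetal tissue P-gp, respectively.

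**Binding.** Equilibrium dialysis will provide unbound fractions for each group. Each litter's fetal-to-maternal plasma ratio will be multiplied by the fetal fraction and divided by the maternal fraction.

**Estimation.** Let R be the corrected ratio in knockouts relative to wild-type vehicle controls, and F the corresponding fold change for a candidate. Since F = R/[1 + a(R − 1)], remaining activity is a = (R/F − 1)/(R − 1). With R near seven, the cutoff corresponds to F near 1.75. A candidate passes if the lower confidence limit for a, resampling by litter, is at least 0.5.

**Attribution.** Labyrinth MDR1A and MDR1B will be quantified. Unbound ratios below one will not count as proof of activity, as other transporters may contribute.

**Limits.** Support for the bypass is indirect and covers few drugs, so selection requires our own R to confirm a severalfold range. The recommendation will not extend to human placenta, which has one syncytial layer.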